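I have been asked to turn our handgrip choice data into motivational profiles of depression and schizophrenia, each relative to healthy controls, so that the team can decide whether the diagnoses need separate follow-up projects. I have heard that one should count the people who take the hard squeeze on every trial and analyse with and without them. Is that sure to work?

Yes, it will show which conclusions depend on those people. It cannot tell me which version is truer. In some grip samples they are about three times as common in either diagnosis as in controls, making depressed groups look keener at low reward. Other labs' results vary, so I need our own counts.

I will tally them by group, then compare low reward, high reward and the rise both ways, with confidence intervals. Dropping top scorers can itself produce a high-reward deficit, so any seen only afterwards stays tentative. I will base the follow-up recommendation on contrasts that hold both ways.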